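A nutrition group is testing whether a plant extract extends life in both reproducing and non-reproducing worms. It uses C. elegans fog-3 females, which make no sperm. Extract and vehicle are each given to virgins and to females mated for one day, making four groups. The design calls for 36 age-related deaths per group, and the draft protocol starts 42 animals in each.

Question 1. Why might 42 be too few?

Answer. The similarly spermless fog-2 female suggests that only 40–45% will die of age, giving about 18 deaths per group. More than half of virgins can be lost to vulval rupture, while very few dry on the wall. A short mating nearly removes that risk, but around half then succumb to internally hatched offspring.

Question 2. How many should be started, and how certain is that number?

Answer. Divide the target by expected retention: 36/0.40 = 90 per group, with additional pairings to replace mating failures. The figure is provisional, because laboratories disagree and a different mutation or diet may change the losses. Check it by following a preliminary batch under all four conditions for their entire lives.

Question 3. If all groups lose equal numbers, can the losses be ignored?

Answer. No, because different causes may remove different kinds of animal. Define rupture beforehand and tally dated losses by cause and group. Describe any benefit as conditional on escaping rupture and hatching, then test it again with both included as deaths.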